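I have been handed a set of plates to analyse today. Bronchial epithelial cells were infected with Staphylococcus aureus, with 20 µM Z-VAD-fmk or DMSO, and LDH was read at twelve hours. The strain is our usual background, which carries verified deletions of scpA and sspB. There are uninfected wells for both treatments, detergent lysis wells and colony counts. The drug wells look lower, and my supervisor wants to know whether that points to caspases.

Before assigning the effect to the host, I should ask whether the bacteria offer the drug a target. With S. aureus in epithelial cells, they often do. Z-VAD-fmk inhibits purified staphopain A, and cytosolic bacteria use that protease to promote a death resembling apoptosis. When the enzyme is present, rescue could reflect its inhibition even with identical colony counts.

But scpA encodes staphopain A, and this strain lacks it. The sspB deletion removes the other staphopain too. The drug cannot be protecting these cells by inhibiting either enzyme, so I have no reason to set up an enzyme titration or a complemented strain panel. The ordinary analysis applies.

1. I will check that infected DMSO wells sit clearly above background and within the assay's linear range, using the detergent wells to judge the extent of lysis. Killing is slower without staphopain A, so twelve hours is a sensible sampling time.
2. I will subtract uninfected drug wells from infected drug wells, and do likewise for DMSO. The uninfected wells will also reveal any toxicity from treatment alone.
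3. I will calculate protection as 1 − (corrected drug LDH / corrected DMSO LDH) for each independent infection, then report the mean and spread.
4. I will compare colony counts, because fewer bacteria in treated wells would be a simpler explanation for less damage.
5. If protection is reproducible and the counts agree, I will read it as support for caspase involvement, with the customary caveat about host cathepsins and calpains.

Provided those checks pass, my answer to my supervisor is yes, the result points to caspases in this strain's killing at twelve hours. If we later want to show that a particular caspase is required, we can knock it out and image activation relative to rupture. Today's analysis can go ahead with the plates I have.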